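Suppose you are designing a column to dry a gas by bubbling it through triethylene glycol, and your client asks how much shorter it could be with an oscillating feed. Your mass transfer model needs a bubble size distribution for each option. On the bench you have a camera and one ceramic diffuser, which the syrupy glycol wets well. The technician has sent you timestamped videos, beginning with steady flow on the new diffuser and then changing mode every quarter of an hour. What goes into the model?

For the conventional column, use only the stabilized footage from before the first oscillation. Pulsing probably lodges glycol in the pores, and subsequent steady bubbles can stay about a third smaller for half an hour, perhaps until you dry the diffuser. Average those in, and you overestimate surface area, design the conventional column too short and undervalue the oscillator. If the opening footage is insufficient, clean and dry everything, then record all steady data first. We have only slender evidence on this memory, so compare your early and late steady histograms to see its size.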